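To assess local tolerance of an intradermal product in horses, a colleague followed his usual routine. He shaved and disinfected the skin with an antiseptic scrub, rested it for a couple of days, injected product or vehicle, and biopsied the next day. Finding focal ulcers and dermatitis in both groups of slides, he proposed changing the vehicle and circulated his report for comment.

Most people would suspect the vehicle first, since every site received it. However, every site was also shaved and scrubbed, which can by itself leave equine skin microscopically ulcerated and inflamed for days. Neither a short rest nor a healthy appearance guarantees healing. Before reformulating, he should compare the injected sites, blind, with identically prepared skin that received no injection and with skin left entirely alone. Similar ulcers across the prepared sites, with untouched skin intact, implicate preparation. Only damage beyond that background counts against an injection, although the background may also hide real epidermal effects.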